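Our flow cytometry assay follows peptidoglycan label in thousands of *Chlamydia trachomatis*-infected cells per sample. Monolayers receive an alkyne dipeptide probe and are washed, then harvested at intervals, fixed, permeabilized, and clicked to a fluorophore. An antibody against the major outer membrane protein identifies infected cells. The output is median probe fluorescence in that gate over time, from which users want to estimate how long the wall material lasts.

1. Establish a reversible block first. Give 125 µM MP265 together with probe and confirm that labeling is prevented. Washed cells can retain probe that keeps entering the wall, so a steady median may represent rapid loss balanced by replacement. Counting more events or correcting for growth cannot separate the two.
2. Pulse, wash, and divide the wells among MP265, vehicle, and excess unlabeled D-Ala-D-Ala. The blocked arm supplies the rate. The competitor is only a comparison, because incorporation can continue in its presence.
3. Stop samples at 0, 5, 15, 30, 45 and 60 minutes, and hourly thereafter. Most label may go within about half an hour. Keep inhibitor in the blocked arm's harvesting solutions to prevent relabeling, and record the actual fixation times.
4. Reserve wells for recovery. Rinse out the drug at one hour, add probe-free medium, and harvest 30 and 60 minutes later. A histogram that shifts back up reveals a reservoir and active bacteria, although it cannot distinguish stored probe from recycled label.
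5. Record pulse area for single infected cells and subtract the signal of infected, no-probe controls taken through the click reaction. Area sums all bacteria in a host cell, so bacterial division does not dilute it.
6. Fit the blocked series to L(t) = A·exp(−kt) + C, where C allows for residual signal. Calculate the half-life as ln(2)/k. Describe it as label loss during synthesis arrest, since the drug could change degradation.
7. Track antibody signal and the infected fraction, and assay viability, because lysis or cell loss can mimic turnover. Repeat with 75 µM A22 to check for compound-specific effects, allowing for its greater toxicity.
8. Compare the arms. Call the wall stable only if fluorescence persists under the confirmed block. If blocked and vehicle curves agree, routine runs can omit the inhibitor.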